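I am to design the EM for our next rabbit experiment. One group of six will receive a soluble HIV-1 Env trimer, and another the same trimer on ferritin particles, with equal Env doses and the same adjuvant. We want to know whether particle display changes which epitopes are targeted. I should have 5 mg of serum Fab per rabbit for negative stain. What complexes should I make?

This is a comparison of two lists, each made by fishing in a mixture. An item can fall off such a list because it is absent, or because it is too inconspicuous on the chosen bait, probably through being outnumbered. A treatment that changes proportions could then appear to change membership.

My instinct is to use the immunogen, since it raised all the Env antibodies. But suppose that the ferritin group then showed only base and apex binding, while the soluble group also showed gp41 sites. I would write that particles fail to elicit those antibodies, and I could be wrong even with six rabbits in agreement. Matched trimers can miss gp41 responses that heterologous ones pick up. How often is unclear, so I can't simply correct for it.

That means two complexes per rabbit. I'll find a stable, native-like trimer from another strain of the clade and check that the sera bind it. I'll keep the immunogen too, or I may lose apex responses. All twenty-four tubes get 15 µg of one trimer and 1 mg Fab overnight, then size exclusion and similar particle counts. I'll record epitopes and disassembly, and compare groups probe by probe and on each rabbit's combined set before attributing anything to ferritin.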